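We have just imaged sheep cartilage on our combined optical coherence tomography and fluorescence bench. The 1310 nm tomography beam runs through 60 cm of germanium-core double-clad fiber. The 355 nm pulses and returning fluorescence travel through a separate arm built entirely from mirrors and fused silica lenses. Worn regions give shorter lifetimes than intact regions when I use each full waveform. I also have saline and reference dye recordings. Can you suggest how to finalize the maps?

Stay with your present analysis. The arrangement that needs extra care is one in which 355 nm light enters a germanium-core fiber and fluorescence comes back through it. In that case, a flash from the input end pulls the calculated lifetime down, particularly in dim regions, and you need enough fiber to delay the tissue pulse and gate it separately. On your bench, that fiber carries only infrared light and lies outside the fluorescence path. Its length has no bearing on your lifetimes.

For each pixel, remove the baseline and find the intensity-weighted average arrival time over the full rise and decay. Subtract the instrument delay, which is the reference dye's average arrival time minus its known lifetime. Do this separately for every spectral channel. Make the routine checks that saline contributes negligible signal and bright pixels are unsaturated, and mask pixels too dim to measure reliably.

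Then register the maps to the tomography images and compare worn and intact regions within each specimen. If those checks pass, report the shorter lifetimes as a difference in the cartilage's fluorescence.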